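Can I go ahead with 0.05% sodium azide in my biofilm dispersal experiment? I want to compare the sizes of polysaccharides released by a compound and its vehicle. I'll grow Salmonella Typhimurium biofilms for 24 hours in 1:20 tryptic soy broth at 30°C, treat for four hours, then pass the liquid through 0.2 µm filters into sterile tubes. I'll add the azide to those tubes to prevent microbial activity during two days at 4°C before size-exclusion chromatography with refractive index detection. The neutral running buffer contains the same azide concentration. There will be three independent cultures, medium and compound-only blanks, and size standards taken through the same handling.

Sodium azide at 0.05% is 0.5 mg/mL, or about 7.7 mM. Released polysaccharide from a biofilm in such dilute broth might amount to only tens of micrograms per millilitre, so the preservative could easily outweigh it, and a refractive index detector responds to both. However, the detector reads the difference from the running buffer, which contains the same azide concentration. Any small mismatch will elute near the total liquid volume with the broth salts, well after resolved polymers. The medium and compound-only blanks will identify the other background peaks.

Could azide change what is released? That concentration can inhibit respiration, but it is added after treatment has ended and the cells have been filtered out. The biofilm never encounters it, so it cannot alter dispersal.

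Chemically, I see little opportunity for damage. Azide does not appreciably cleave glycosidic bonds in cold, near-neutral solution, and with a pKa around 4.7, under 1% is hydrazoic acid at pH 7. An extra 8 mM of salt can slightly contract a charged polymer, but its size on the column is set by the running buffer, which is identical for both groups and the standards.

For storage, filtration removes essentially all the bacteria, and Salmonella barely grows, if at all, at 4°C. Azide adds protection against stray cold-tolerant contaminants. It would not stop a cell-free hydrolase, and with cooling slowing enzymes perhaps five- to tenfold, two days could equal several more hours at 30°C. That is a residual risk, but it needs an active enzyme against these particular polymers in a dilute filtrate. Nothing described points to one, and leaving out the azide would not help. The filter, meanwhile, has 200 nm pores, larger than most soluble chains, and the comparison is of material passing the same filter in both groups.

Independent cultures and identically handled standards already cover biological variation and ordinary handling effects. Yes, go ahead with 0.05% azide as planned.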